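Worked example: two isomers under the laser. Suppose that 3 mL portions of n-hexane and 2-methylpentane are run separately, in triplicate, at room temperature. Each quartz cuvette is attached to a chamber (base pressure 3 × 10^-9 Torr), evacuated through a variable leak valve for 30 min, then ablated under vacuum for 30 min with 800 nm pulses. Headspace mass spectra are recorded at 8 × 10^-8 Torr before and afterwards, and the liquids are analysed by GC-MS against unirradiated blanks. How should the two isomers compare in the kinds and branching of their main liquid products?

Assuming focused, ultrashort pulses, both alkanes undergo multiphoton ionization and breakdown, breaking C–H and C–C bonds. The resulting radicals recombine or disproportionate. Fragmentation in the plasma core erases much structural information, but radicals formed around it largely retain the parent skeleton.

Residual oxygen could divert these radicals into alcohols and ketones. Air-saturated hexane holds roughly 10 µmol of O2 in 3 mL, with more in the headspace, so a sample that was barely degassed could give noticeable oxidation. However, both liquids have vapour pressures of roughly 150–200 Torr, and their escaping vapour sweeps out air during pumping. The 8 × 10^-8 Torr reading describes the chamber and does not prove degassing, but the initial spectrum would reveal substantial air at m/z 32 and 40. To dominate, oxygen would have to match cumulative radical production, whereas a small remainder is consumed without replenishment. Minor oxygenates are therefore plausible, but are unlikely to change the comparison.

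Both isomers should give mainly the same kinds of liquid products: C12 dimers and C7–C11 alkanes from radical coupling, alongside alkenes, lighter fragments and small amounts of highly unsaturated species. n-Hexane should give linear and lightly branched products, including n-dodecane, 5-methylundecane, 4-ethyldecane and 5,6-dimethyldecane. 2-Methylpentane should give a more heavily branched mixture with very little straight-chain heavy product, because its methyl branch survives and its tertiary radical can form quaternary carbons on coupling. Its products should generally elute earlier on a nonpolar column at equal carbon number.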